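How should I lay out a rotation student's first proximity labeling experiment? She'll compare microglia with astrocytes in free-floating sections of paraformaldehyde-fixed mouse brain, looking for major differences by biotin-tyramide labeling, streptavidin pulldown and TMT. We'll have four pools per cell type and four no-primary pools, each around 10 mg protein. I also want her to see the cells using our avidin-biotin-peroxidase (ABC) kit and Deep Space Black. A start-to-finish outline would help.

Have her stain one pool from each of the three groups, then take all twelve through the pulldown. The natural move is to treat the black sections as used up, which would leave her three replicates where she could have four. With the hot lysis below, their TMT profiles should resemble those of the unstained pools.

She starts with sections carrying the peroxidase immunolabel, and washes three times for 10 minutes between treatments. Biotinylation takes 30 minutes in 0.1 M sodium borate, pH 8.5, containing 3 µM biotin-tyramide and peroxide. Quenching takes an hour in 3% hydrogen peroxide.

Next she picks a microglial pool, an astrocyte pool and a no-primary pool. These spend 30 minutes in ABC, made with 10 µL of each component per mL PBS, before development in 2 µL Deep Space Black per 0.5 mL buffer. Explain that staining equally keeps the stain from being confounded with the group.

For lysis, she sonicates each pool in 50 mM triethylammonium bicarbonate with 4% SDS and 1% sodium deoxycholate, then heats it for a full hour at 99 °C. She clarifies it, sets the concentration to 10 mg/mL, reduces and alkylates.

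For capture, she dilutes to 2% SDS and mixes roughly 9 mg protein with 340 µL streptavidin-sepharose at room temperature for two hours. Bead washes and trypsin digestion follow, and every pool gets a separate TMT channel, drawn at random.

There isn't much data behind the reuse of stained sections yet, so make her first analysis a plot of each stained pool against its three unstained counterparts. When she sees that it agrees with them about as well as they agree with one another, she can compare the cell types with four replicates apiece.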